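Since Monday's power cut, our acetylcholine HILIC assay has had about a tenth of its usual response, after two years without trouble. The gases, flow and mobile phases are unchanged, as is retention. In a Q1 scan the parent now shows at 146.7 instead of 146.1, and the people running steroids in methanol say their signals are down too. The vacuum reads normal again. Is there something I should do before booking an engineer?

Yes, check and redo the mass calibration. Acetylcholine belongs at 146.1, and with a peak about 0.7 wide, a shift of 0.6 leaves your method sampling its edge. That can readily cost 90% of the response and would explain the steroids too.

First check which tune and calibration files are loaded, because an abrupt restart can bring back defaults or an old set. Back up what's there and restore the last good files if they differ. If the instrument hasn't had a clean restart since the cut, restart the electronics and computer according to the manual, keeping the pumps running if it allows. Let the electronics warm up for several hours, and confirm the air conditioning came back on, since temperature moves the mass axis.

For a quick confirmation, infuse acetylcholine, locate the actual apexes of the parent and the 87 fragment, and enter those in a temporary MRM. If most of the signal returns, you have your answer. Don't run samples that way, because the offset may move.

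Then infuse the manufacturer's calibrant and calibrate both Q1 and Q3, covering the low masses and each polarity you use. Aim for positions within about 0.1 and widths near 0.7 at half height. Save the result, make sure the methods use it, and compare a standard and QCs with last week's areas. Recheck the masses next morning, and repeat any samples run since Monday.

If the masses and widths are right but response stays low, compare the detector voltage and collision gas pressure with the last good tune report, then clean the inlet. Book the engineer if calibration fails, drifts again or leaves the calibrant weak, as that suggests damaged RF electronics, a detector fault or pump oil on the optics. Send them the old and new reports so they can bring the right parts.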